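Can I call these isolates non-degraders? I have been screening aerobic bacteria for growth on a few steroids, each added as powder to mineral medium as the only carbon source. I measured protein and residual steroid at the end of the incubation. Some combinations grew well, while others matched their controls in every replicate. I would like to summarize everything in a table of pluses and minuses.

Best answer: Hold off on the minuses, because a capable strain can fail when its steroid is supplied in just one way. Repeat each negative combination with methyl-β-cyclodextrin and, separately, with tyloxapol, at levels the strain tolerates. Give each condition steroid-free and uninoculated controls. You need both carriers because one may work where the other fails. The requirement belongs to the particular strain and steroid, so neither water solubility nor growth on another steroid excuses a retest. Reproducible net growth with steroid removal in any one condition earns a plus. Otherwise, write "not detected" and list what you tried.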